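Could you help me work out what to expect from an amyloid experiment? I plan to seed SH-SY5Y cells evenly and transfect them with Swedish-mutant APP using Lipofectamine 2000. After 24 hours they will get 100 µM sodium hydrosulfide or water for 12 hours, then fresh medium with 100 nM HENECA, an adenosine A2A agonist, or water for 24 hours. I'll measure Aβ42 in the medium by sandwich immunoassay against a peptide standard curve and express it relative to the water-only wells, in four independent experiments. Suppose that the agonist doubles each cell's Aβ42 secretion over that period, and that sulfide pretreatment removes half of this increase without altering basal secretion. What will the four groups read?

The straightforward calculation sets the water-only wells at 100%. Sulfide alone leaves basal secretion unchanged, so it also gives 100%. HENECA doubles secretion to 200%, and removing half of that 100-point increase brings the combined treatment to 150%.

Aβ42 in the medium reflects the number of secreting cells as well as the output of each, so a treatment that killed cells or changed their growth could shift those figures. For cell loss alone to turn 200% into 150%, sulfide would have to remove about a quarter of the cells, and the sulfide-only wells would then be expected to fall to around 75% as well.

That is unlikely at these doses. Sodium hydrosulfide at 100 µM is a concentration that SH-SY5Y cells generally tolerate, and much of it escapes from the medium as hydrogen sulfide within minutes to an hour or so. It is also removed before collection begins. HENECA at 100 nM is a receptor-activating dose with no expected cytotoxicity. These cells take roughly one to two days or more to double, so a modest change in growth rate would barely affect the average cell number over 24 hours. The step most likely to cost you cells is Lipofectamine transfection, but all four groups share it, so it cancels when you normalize.

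The medium change also helps, because it discards the Aβ42 released earlier and leaves you measuring only what accumulates during agonist exposure. The standard curve converts signal to concentration, so a doubling in peptide should read as a doubling.

The simple prediction therefore holds. With some scatter across your four experiments, expect about **100% for water alone, 100% for sulfide alone, 200% for HENECA alone and 150% for sulfide followed by HENECA**.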